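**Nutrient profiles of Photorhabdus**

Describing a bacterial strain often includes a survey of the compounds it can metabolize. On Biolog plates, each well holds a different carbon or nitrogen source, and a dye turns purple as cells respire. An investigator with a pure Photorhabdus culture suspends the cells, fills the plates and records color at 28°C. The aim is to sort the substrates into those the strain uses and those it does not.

The most consequential choice is the suspending fluid. The standard one, IF-0a, reportedly suppresses both growth and respiration in this genus, making usable substrates appear negative. Extra nutrients should therefore be tried only after the fluid has been replaced.

The substitute is sterile, ammonium-free M9 at pH 6.8 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂), with 1× Dye Mix A. Because the strains examined cannot use inorganic nitrogen, carbon plates receive 0.05% w/v Casamino Acids. Larger amounts can raise the background. Nitrogen plates instead receive 20 mM D-mannose, with glutamine or glutamate as the positive control.

Colonies grown for 48 hours on LB agar are suspended in the appropriate mix to 85% transmittance, diluted 1:100 and dispensed at 100 µL per well. Triplicate plates are followed for 48 hours, and positive wells must consistently exceed the negative control.

Support for this recipe is limited, so each new strain should be checked in both fluids with identical dye, cell density, mannose and Casamino Acids.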